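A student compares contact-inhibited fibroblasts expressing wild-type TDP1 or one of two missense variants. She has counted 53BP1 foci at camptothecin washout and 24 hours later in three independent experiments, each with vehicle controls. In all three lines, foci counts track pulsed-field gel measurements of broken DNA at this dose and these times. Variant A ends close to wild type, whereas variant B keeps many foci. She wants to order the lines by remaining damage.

1. Start by subtracting vehicle counts from treated counts at 24 hours. What order follows?

Variant B retains the most damage. Variant A ties with wild type unless the replicates separate them.

2. When would such an ordering mislead?

It misleads when one genotype loses its foci while its DNA stays broken, making a severe mutant look mild.

3. Does she need another assay first?

She does not. Foci already follow physical breaks in each of her lines under these conditions, including the variant that looks recovered, so she can report her ranking.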